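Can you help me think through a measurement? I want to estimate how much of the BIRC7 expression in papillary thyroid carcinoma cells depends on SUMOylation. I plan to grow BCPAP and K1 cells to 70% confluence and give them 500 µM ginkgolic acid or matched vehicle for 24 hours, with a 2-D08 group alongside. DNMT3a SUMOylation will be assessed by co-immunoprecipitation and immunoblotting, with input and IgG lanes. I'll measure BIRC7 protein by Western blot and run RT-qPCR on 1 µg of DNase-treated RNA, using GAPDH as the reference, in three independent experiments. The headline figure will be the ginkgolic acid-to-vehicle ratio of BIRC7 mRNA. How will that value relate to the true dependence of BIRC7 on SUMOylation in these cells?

For your ratio to measure dependence, the drug must remove most SUMOylation while leaving the cells otherwise healthy, so I would look first at the dose. Ginkgolic acid inhibits the SUMO E1 enzyme at low micromolar concentrations in vitro and is usually applied to cells at roughly 10 to 100 µM. It is also a detergent-like alkylphenol that damages membranes and mitochondria, with toxicity often appearing in the tens of micromolar. Serum binding offers some protection, but 500 µM for 24 hours will probably kill or severely injure most BCPAP and K1 cells.

That matters particularly for BIRC7, an apoptosis inhibitor whose expression may shift with stress or selection of survivors. Loading 1 µg of RNA and normalising to GAPDH would conceal the cell loss without correcting the biology. A weaker DNMT3a-SUMO band would not settle things either, since dying cells can lose both the protein and its modification.

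Even at a tolerated dose, ginkgolic acid affects other processes, including lipid synthesis, and those effects could rival a modest SUMO-dependent change. Agreement with 2-D08 would help, but it has its own kinase targets and cannot validate a ratio from poisoned cells.

I therefore expect your ratio, if you recover enough intact RNA, to mainly reflect toxicity. A fall would probably overstate SUMO dependence, but the value could move either way and is not a reliable bound. First titrate roughly 5 to 100 µM over 6 to 24 hours, measuring viability, cleaved PARP and global SUMO conjugates in lysates containing N-ethylmaleimide. Measure BIRC7 only where conjugates fall and viability stays near 90% of vehicle, with additional reference genes. If no such window exists, drop ginkgolic acid. Either way, I would base the headline figure on the selective E1 inhibitor TAK-981, confirmed by UBC9 knockdown.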